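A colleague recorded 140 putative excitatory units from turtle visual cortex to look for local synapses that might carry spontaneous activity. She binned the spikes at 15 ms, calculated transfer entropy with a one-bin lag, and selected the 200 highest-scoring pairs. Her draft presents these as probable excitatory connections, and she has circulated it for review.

Split the top pairs by lagged correlation sign, drop the negatives, and reset the threshold. Transfer entropy also rewards predicted silence, so unconnected, anticorrelated pairs can displace much of the real wiring. Use the sign of n11·n00 − n10·n01, counting source and later target states with 1 for firing. If timing is precise and delays vary, first scan with roughly 1 ms bins and take the sign at each cross-correlation peak, because mistimed lags can make synapses negative. That combination is untested, so check it on simulated networks with known connections.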